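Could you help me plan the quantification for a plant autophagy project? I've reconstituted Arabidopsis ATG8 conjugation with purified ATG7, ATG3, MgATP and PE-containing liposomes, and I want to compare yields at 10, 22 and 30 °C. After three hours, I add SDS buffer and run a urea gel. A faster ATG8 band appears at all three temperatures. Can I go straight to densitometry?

Densitometry on those lanes could overstate your yields and even pick the wrong best temperature. ATG7 first converts ATG8 into a soluble AMPylated intermediate. With LC3B, that form can co-migrate with the lipidated protein. Whether it does with your protein and gel needs checking, as follows.

1. Repeat the reactions with precleared proteins, including a no-ATG3 tube at each temperature. This retains AMPylation, whereas a no-ATP tube loses both products. Run no-ATP and no-liposome controls too.
2. Most importantly, sediment the liposomes before adding SDS, starting at 180,000 × g for half an hour. Verify recovery with a fluorescent lipid.
3. Collect the entire supernatant at once, adjust both fractions to one volume and load them equally.
4. Divide the fast pellet band by all the ATG8 in both lanes, and multiply by 100. Use the control pellets to judge background.

A soluble fast band that survives omission of ATG3 but needs ATP points to AMPylation. If its share is negligible at all three temperatures, your simpler procedure is adequate.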